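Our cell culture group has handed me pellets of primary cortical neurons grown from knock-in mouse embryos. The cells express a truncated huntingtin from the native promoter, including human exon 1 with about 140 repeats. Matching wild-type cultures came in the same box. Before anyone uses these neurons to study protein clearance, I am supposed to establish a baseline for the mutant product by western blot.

With no overexpression, I cannot count on 1C2, however long the glutamine tract. My first choice is mEM48, for the soluble fragment and any aggregates, on nitrocellulose because exon 1 huntingtin can be lost with PVDF. Even a longer allele may give a band around 50 kDa on Tris-glycine gradients, and Tris-acetate can double that apparent size, so I need an exon 1 standard with the same repeat. This advice comes from brain tissue, and labs disagree, so I will try both antibodies and membranes on mutant and wild-type cultures.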